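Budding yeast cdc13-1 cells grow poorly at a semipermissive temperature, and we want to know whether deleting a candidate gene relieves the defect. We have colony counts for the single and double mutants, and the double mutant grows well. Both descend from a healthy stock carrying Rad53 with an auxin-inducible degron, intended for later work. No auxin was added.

Write survival as baseline b, plus deletion effect d, tag effect t, and interaction i. The tagged single mutant gives b + t, and the tagged double gives b + d + t + i. Subtracting leaves d + i, so sharing the tag does not isolate d.

Nor can we assume that t and i vanish. An uninduced degron can lower a protein about tenfold, even without TIR1, sparing wild-type cells while suppressing a mutant.

Therefore, compare tagged and untagged Rad53 levels with an anti-Rad53 antibody, and score both mutants untagged. Their difference gives d.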